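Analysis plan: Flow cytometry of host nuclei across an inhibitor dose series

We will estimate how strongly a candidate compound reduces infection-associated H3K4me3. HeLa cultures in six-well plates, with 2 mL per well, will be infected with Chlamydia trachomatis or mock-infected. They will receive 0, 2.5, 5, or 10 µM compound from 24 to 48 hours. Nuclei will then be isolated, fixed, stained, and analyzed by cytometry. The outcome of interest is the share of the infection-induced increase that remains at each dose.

**Reference cultures and dosing.** Every run will include infected cultures left undisturbed until harvest, and all doses will go into the existing medium. Preparing the series in fresh medium would add a second treatment, because refeeding at 24 hours partly reduces later hypermethylation. Doses could still be compared fairly with vehicle, but against a diminished response, whatever instrument measured it.

**Delivery.** Addition volume will equal culture volume × target concentration / (stock concentration − target concentration). Stocks of 1.25, 2.5, and 5 mM each require 4.0 µL, keeping solvent constant. Stock or solvent will be mixed with about 100 µL of the recipient well's medium, returned, and dispersed by rocking.

**Controls.** A further group will receive only a medium change. All groups will have triplicate infected and mock wells. Density, volume, and feeding schedule will be fixed. Should solubility force replacement, compound and vehicle cultures will be refreshed equally, and the undisturbed group will be retained.

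**Measurement.** Gates will select single host nuclei and exclude bacterial material, which also binds DNA stains. Because only a subset responds, we will report intensity distributions and the percentage above twice the mean of condition-matched mock nuclei.

**Order of analysis.** We will first establish that undisturbed infected cultures are hypermethylated. We will compare them with refed cultures to estimate the feeding loss, then with vehicle cultures to assess our dosing procedure, whose advantage over replacement is inferred and needs checking. Finally, within each independent infection, we will divide the infected-minus-mock difference at each dose by that difference for vehicle.

**Interpretation.** Inclusion fluorescence will be measured in parallel wells. Where bacterial load falls along with H3K4me3, we will report that the effect may be indirect. We will not assign a mechanism to any feeding effect, since none is established.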